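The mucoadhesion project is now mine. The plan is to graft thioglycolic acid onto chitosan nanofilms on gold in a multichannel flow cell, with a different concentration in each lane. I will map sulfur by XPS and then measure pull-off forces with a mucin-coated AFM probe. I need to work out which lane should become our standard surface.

The brightest lane on the sulfur map need not be the best grafted. Too much N-acetylcysteine thins ultrathin chitosan on gold and leaves sulfur on the metal, so its sulfur jump most plausibly marks partial stripping. If my reagent does likewise, I could be measuring adhesion to patches of thiol-covered gold.

N-acetylcysteine leaves the thickness intact at 4 mg/mL and pH 6.5, but I cannot borrow that limit for thioglycolic acid. I will extend my series well below it and measure the pH of each finished mixture.

Two lanes must go to controls under identical flow. One gets buffer, and the other gets only EDC and sulfo-NHS, which can add a few nanometers and obscure a loss. Every lane then needs ellipsometry, since with N-acetylcysteine a film can thin while its sulfur looks unremarkable.

A lane is out if it is thinner than the buffer lane, shows metal-bound sulfur at 162 eV, or exposes clearly more gold than the dilute lanes. Our standard will be the passing lane richest in free thiol at 164–165 eV.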